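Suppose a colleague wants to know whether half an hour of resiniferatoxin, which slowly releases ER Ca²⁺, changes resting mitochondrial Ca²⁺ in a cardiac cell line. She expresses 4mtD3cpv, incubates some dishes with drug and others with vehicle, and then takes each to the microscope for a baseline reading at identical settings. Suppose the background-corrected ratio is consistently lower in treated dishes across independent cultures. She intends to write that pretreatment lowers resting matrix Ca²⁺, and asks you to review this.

Her probe suits her question. The time to distrust 4mtD3cpv is when it stays flat while a drug is causing a small, slow ER leak. In a cultured cardiac line, adding resiniferatoxin during a recording can raise the signal of mito-R-GECO1 without moving the 4mtD3cpv ratio, even though that ratio responds to ATP. A claim that nothing reached the matrix would therefore need a second probe.

She, however, is comparing resting levels between separately treated dishes, and her probe shows a difference. This calls for a ratio, which corrects for how much sensor each cell makes. Raw mito-R-GECO1 brightness depends on expression, so a dimmer dish could simply be a less well transfected one. Nor is the direction of her result suspicious, since 30 minutes of resiniferatoxin can lower resting matrix Ca²⁺ as read by 4mtD3cpv. What happens just after addition is a different experiment, and her sentence makes no claim about it.

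She should keep 4mtD3cpv and report the lower resting level relative to vehicle, stating the incubation time.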